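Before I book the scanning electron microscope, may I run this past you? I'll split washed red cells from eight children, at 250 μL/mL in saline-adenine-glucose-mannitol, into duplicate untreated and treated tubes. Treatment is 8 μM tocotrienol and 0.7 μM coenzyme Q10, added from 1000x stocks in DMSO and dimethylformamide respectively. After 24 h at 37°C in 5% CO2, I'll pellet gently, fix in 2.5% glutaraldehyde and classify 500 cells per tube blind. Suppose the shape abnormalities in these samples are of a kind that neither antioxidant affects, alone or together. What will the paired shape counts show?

My first thought is that only the treated tubes receive solvent. Each 1000x stock contributes 0.1% by volume, or roughly 14 mM DMSO and 13 mM dimethylformamide. Both can disturb membranes, but appreciable shape changes generally need concentrations in the percent range. They also cross the membrane rapidly, leaving no lasting osmotic gradient. At 0.2% combined, I would not expect a detectable shift in a 500-cell count.

Could the antioxidants bend the membrane simply by inserting into it? At this cell concentration, membrane lipid is roughly 2 mM, so even complete uptake adds only about 0.4 mole percent. To change shape, that would need to stay largely in one leaflet, whereas these uncharged molecules should redistribute over 24 hours.

I also wonder about the medium. Saline-adenine-glucose-mannitol has essentially no buffer of its own, so CO2 and lactate will lower the pH, although haemoglobin cushions the fall. A warm day without plasma may therefore alter some shapes, and pelleting and fixation may add a little distortion. All of that applies equally to both members of each pair.

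I expect the treated and untreated tubes to show essentially the same shape distribution for each child, differing by a few percentage points with no consistent direction, much as the duplicates do. Both may differ somewhat from fresh blood. Matching the solvents in the untreated tubes would be tidy, but I would not expect it to change that result, and I would go ahead and book.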